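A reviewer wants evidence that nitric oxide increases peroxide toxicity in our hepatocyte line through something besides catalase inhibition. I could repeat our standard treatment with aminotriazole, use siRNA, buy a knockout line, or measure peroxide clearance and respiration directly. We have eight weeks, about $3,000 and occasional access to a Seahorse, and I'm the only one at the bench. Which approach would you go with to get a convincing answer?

I'd measure peroxide clearance directly, with aminotriazole as the comparator. Extra killing by NO at matched peroxide exposure answers the reviewer, whereas siRNA leaves residual catalase and a knockout could consume your time and budget.

Spend two weeks establishing inhibition, starting at 20 mM for one to two hours and confirming at least 90% loss of activity. Then run peroxide dose curves with and without NO and aminotriazole, three times, including spent donor. Follow peroxide by FOX assay, adjust dosing to match exposure, and score death with propidium iodide.

If enhancement persists, use two Seahorse sessions to test whether respiration fails before death. If it disappears, try a quarter and a tenth of your donor dose with barely toxic peroxide, since protection by excess NO could mask a second pathway, though this is uncertain in hepatocytes. If it's still absent, catalase inhibition probably explains your effect, and I'd revise the claim. Keep siRNA as an addition if aminotriazole leaves too much activity.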